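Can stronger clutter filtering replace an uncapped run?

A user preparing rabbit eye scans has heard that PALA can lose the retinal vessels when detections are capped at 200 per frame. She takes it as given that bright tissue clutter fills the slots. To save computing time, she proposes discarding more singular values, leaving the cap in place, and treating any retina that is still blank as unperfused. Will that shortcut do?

No. The loss is real, but displacement by clutter is only one possible explanation. Real bubbles in other vessels may instead be using up the allowance, in which case stronger filtering could leave the retina hidden. A higher cutoff can also remove slow bubbles.

To diagnose the loss, keep the original filter and remove only the cap. Record the counts per frame and look for coherent retinal vessels above the vitreous background. If none appear, investigate filters, plane, sensitivity and perfusion. If they appear, the cap hid them, although uncapped PALA is too noisy to quantify.

For measurement, use the following package, which resolves retina and choroid with low background at 15.625 MHz and 1,000 frames per second. Register by phase correlation, filter by singular value decomposition with an adaptive cutoff over 800 frames, and high-pass at 50 Hz. Subtract the standard deviation of vitreous intensity throughout, separate flow directions, and localize with a 3 × 3 pixel Gaussian kernel. Link by Kuhn-Munkres assignment, retaining tracks of at least 10 consecutive frames. Implement all of it before changing any single step.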